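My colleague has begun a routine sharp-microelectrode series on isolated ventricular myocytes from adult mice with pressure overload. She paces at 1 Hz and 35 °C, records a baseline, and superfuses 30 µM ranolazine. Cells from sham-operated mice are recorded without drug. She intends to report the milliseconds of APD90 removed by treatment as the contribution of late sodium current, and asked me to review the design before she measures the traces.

Most people would reach for ranolazine first, reasoning that it blocks late sodium current and that its action on IKr hardly matters in mice. However, dismissing one off-target leaves all the others open. Under these conditions, ranolazine prolongs mouse APD90 even while it inhibits late current. Other potassium currents may be involved, although the mechanism is unknown. Her subtraction could thus assign a negative contribution to a current that really does delay repolarization.

I recommend these revisions.

1. She should make 10 µM eleclazine the main test, because it is more selective and is expected to shorten APD90. The ranolazine series needs its own prediction of lengthening.
2. She should treat sham cells too. Eleclazine shortens healthy action potentials, so a response after pressure overload would not by itself demonstrate anything specific to disease.
3. She should verify inhibition on a patch rig at the same concentrations. The protocol is a one-second step from −120 to −20 mV, repeated every ten seconds. She then subtracts the trace obtained with N-methyl-D-glucamine replacing external sodium, integrates over 350–800 ms, and divides by cell capacitance.
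4. For every impalement, she should report 100 × (drug APD90 − baseline APD90)/baseline APD90. Triangulation, APD90 − APD25, will capture changes restricted to the tail.
5. She should hold vehicle-treated cells for equally long, since a deteriorating impalement can alter duration.
6. She should size the series from pilot recordings. The expected directions rest on few cells and single concentrations, and may not hold with faster pacing or in intact hearts.

If both compounds suppress the current while driving APD90 in opposite directions, she should suspect additional ranolazine targets. Her existing traces alone cannot establish that late current is unimportant.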